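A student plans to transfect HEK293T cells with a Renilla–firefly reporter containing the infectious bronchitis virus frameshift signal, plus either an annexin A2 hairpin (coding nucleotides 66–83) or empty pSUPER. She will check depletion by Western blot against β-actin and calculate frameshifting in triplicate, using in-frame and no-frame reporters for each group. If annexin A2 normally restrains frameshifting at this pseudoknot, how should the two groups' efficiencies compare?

Renilla is made by every ribosome that translates the reporter, whereas firefly requires a −1 shift at the viral slippery sequence and pseudoknot. If annexin A2 restrains that shift, depleting it should let more ribosomes enter the firefly frame.

Knockdown might also alter cell growth, reporter expression or general translation. These changes affect both luciferases, which come from one transcript, so they largely cancel in the firefly/Renilla ratio. Any effect on the relative activity of the two enzymes is corrected by the in-frame reporter measured in the same group, while the no-frame reporter gives the background firefly signal. Efficiency is therefore the test ratio divided by the in-frame ratio, multiplied by 100, after background correction.

Provided the Western blot confirms substantial depletion, the annexin A2 hairpin group should show a higher frameshifting efficiency than the empty pSUPER group. The size of the increase will depend on how much protein remains and how strongly it normally inhibits the shift.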